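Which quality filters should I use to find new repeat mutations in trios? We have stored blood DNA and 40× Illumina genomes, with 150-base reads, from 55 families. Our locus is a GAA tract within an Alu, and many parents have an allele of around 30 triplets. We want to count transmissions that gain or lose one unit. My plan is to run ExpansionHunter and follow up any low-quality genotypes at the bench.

Only a small fraction of short reads cross a longer allele from flank to flank. The expected number per allele is about (C/2) × (R − L − 2F)/R, for depth C, read length R, repeat length L including adjacent homopolymers, and required flank F. With 30 triplets, a 15-base poly(A) and 15-base flanks, you get two reads, and Alu sequence makes those harder to place. Calls can disagree with long-read amplicons in over half of such carriers. Filters will not rescue this, because a lost allele can leave a convincing homozygote.

Keep the genomes for tracing SNP haplotypes, and sequence amplicons from every parent and child. Place long-range primers in unique sequence, record product sizes on a gel, and collect roughly 3,000 spanning nanopore reads each, a workable depth rather than a known minimum. Call with TRGT using identical boundaries, then examine the reads behind apparent mutations for stutter or dropout.

Basecall all families with the same model, since switching could mimic a mutation. Confirm a subset by capillary sizing before trusting single-unit differences.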